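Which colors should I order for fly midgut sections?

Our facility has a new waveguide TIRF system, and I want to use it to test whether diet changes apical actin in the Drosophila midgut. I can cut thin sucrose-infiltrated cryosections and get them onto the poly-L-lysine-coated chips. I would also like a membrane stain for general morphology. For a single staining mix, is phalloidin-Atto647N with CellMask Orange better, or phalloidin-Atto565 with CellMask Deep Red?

Buy whichever suits your lasers, but skip the single mix. On these chips, either phalloidin conjugate produces intense, compact spots when CellMask is also used, and those could add to your apical measurement. Without the membrane dye, phalloidin does not produce them.

General morphology can come from the next section along, so put that on a second chip. Clear the pickup medium from both with three 10-minute PBS washes at 37 °C. Use roughly 1:100 phalloidin on the first and 1:2,000 CellMask on the second, in PBS, for 15 minutes at room temperature. Follow with two 5-minute washes. Sytox Green (1:500, 10 minutes, two more washes) gives you nuclei for lining them up.

Expect the CellMask chip to glow even where there is no gut, because the dye sticks to its surface. Leave the waveguide illumination on until that background flattens out, then acquire.

This advice rests on limited observations, so inspect the empty waveguide next to your actin section. If you find spots there without CellMask, something else is responsible.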